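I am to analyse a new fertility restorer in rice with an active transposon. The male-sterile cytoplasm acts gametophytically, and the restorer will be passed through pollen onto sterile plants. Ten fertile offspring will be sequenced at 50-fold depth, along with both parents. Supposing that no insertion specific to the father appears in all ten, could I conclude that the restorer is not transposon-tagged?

Thin coverage is the obvious concern, but at this depth I should seldom miss a junction.

What bothers me is that one plant can overrule nine. A compulsory criterion loses whichever true cases don't fit its assumptions. Cells engineered to make a self-repressing clock protein can contain less of it overall, possibly through feedback, so screening for an increase throws away working clones.

My assumption is that fertility always comes from the father's known restorer. In CMS-S maize that fails, because new restorers arise at many loci and only restored pollen succeeds. My cross applies the same selection. I don't know whether rice offers as many mutational routes, so this is a suspicion, but I could wrongly abandon a tagged gene.

An empty list would therefore settle little. I'll keep insertions found in at least eight of ten from the outset, revising that allowance as I genotype, and confirm absences by PCR. I can't assume maize's defective-kernel test works here, so I'll map restoration in each exception's progeny. A new restorer elsewhere should segregate independently of the candidate region, or map clearly apart from it, and that plant would then be no evidence against my insertion.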